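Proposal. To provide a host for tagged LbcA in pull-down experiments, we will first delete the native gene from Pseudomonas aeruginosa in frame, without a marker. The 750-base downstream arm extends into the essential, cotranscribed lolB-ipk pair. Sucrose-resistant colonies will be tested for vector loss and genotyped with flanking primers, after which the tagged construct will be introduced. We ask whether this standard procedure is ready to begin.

Review. Many readers would worry about sucrose resistance arising from a damaged sacB, but your test for vector loss covers that. My reservation is that the deletion is presumed to spare everything except its target. Where several functions depend on one component, its removal can impair them all, and the whole defect gets charged to one. A Zymomonas mutant lacking the catalytic portion of ATP synthase, for instance, is inexplicably poor at making ATP even by routes that bypass the enzyme.

In your plan, the shared component would be the lbcA coding DNA, which may also promote or stabilize the lolB-ipk message. Should those products fall too low, only wild-type segregants would grow. You might then abandon a feasible host, believing that LbcA is required for life.

Please revise before starting. An in-frame allele is not automatically harmless upstream of essential genes, and this one is reportedly unrecoverable. Replacement with aacC1 works, but only in the direction of the operon. The cassette's promoter may be responsible, though that is untested. Place aacC1 between your existing arms in that orientation, with its promoter and without a terminator, leaving lolB's ribosome-binding site and start codon intact. Counterselect with gentamicin, keep your vector test, and confirm that no intact lbcA remains. Leave the cassette in the host, and choose another marker for the tagged construct.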